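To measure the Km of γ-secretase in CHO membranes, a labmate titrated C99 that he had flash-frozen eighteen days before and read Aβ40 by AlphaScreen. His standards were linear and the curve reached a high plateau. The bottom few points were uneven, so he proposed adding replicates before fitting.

More wells would preserve any bias. Frozen C99 can saturate well yet give irregular low-substrate signals, especially after a week, probably through aggregates that bridge beads. Synthetic standards miss this. He should purify C99 again and begin the reactions immediately after neutralizing and quantifying it. The evidence is qualitative, so he should also check his own samples by serially diluting low-substrate reactions against standards containing equal C99. He can fit an apparent Km once concentration multiplied by dilution factor stays constant within replicate error.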